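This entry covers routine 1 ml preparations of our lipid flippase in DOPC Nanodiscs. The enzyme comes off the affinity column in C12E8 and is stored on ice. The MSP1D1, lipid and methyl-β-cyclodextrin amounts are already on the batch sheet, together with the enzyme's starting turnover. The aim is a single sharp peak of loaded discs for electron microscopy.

1. Prewarm the mixture at 30 °C for 5 minutes. Cold cyclodextrin assembly yields fewer, less regular discs, even with fluid DOPC.
2. Add all the cyclodextrin and mix promptly. Warmth probably lets lipid exchange match the rapid loss of detergent.
3. Maintain 30 °C for 15 minutes. Longer, cooler incubations offer no advantage.
4. Return to 4 °C for centrifugation and size exclusion, because assembly is finished.
5. Inspect the peak and measure turnover after resolubilising an aliquot, because these temperatures were chosen using empty discs.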